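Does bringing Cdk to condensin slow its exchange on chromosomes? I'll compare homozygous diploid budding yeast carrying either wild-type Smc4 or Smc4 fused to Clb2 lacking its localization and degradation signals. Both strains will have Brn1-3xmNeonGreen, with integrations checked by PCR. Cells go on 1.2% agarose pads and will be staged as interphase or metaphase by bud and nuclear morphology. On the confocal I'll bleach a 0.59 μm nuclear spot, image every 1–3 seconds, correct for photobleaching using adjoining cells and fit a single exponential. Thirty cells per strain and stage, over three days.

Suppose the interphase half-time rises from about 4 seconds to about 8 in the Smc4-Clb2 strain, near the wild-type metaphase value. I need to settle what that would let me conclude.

Let's start with what spot FRAP assumes. It grew up in large cells, with an ample unbleached reservoir, and reports binding only when diffusion is comparatively fast. Our nucleus is roughly 2 μm across, so we may bleach an appreciable share of its condensin, which adjoining cells cannot correct for. That mainly lowers the plateau, however. With the plateau fitted freely and similar nuclear sizes and bleach depths, it is unlikely to double the half-time.

Could we just be seeing a heavier complex diffuse more slowly? Free condensin should cross this spot in well under a second, and adding Clb2 increases its mass by roughly a tenth or less, slowing diffusion by a few percent. Recovery over 4 to 8 seconds therefore points to chromatin interactions, and one-second frames will resolve the difference.

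We also rely on morphology reporting cell-cycle stage, which stabilized Clb2 could disturb. But to reach the metaphase value through misclassification, most of our interphase cells would have to be mitotic. That is unlikely if the strain grows and buds normally, and a DNA-content profile would reveal it.

So we can conclude that the Clb2 fusion slows condensin exchange in interphase about twofold, to a metaphase-like rate, supporting the idea that recruiting Cdk stabilizes chromosome association. We should report recovery half-times, since rebinding can contribute alongside residence time. To go further and attribute the effect specifically to local Cdk activity, we would compare a Cdk-binding-defective fusion and the same Clb2 fragment expressed untethered.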